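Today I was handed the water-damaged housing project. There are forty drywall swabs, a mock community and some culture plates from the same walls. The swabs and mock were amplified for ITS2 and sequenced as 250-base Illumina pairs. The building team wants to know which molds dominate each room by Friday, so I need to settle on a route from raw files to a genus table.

The natural first move is stock DADA2 with no fixed truncation and truncQ=2. But that barely trims anything, and reads from certain molds can turn to noise halfway along. Trichoderma can do so near forward base 125, and it grows on wet drywall. I could report it absent from a wall it covers. Could I just allow more expected errors? Probably not, since the noisy halves would still disagree with their mates at merging. I need each read cut where it goes bad.

First I'll take off primers and read-through and look at both quality profiles for every swab. Abrupt drops or spreading quartiles would be clues, though a scarce mold might show neither.

So every sample gets the step that counts, ahead of any filtering: paired-end Trimmomatic, SLIDINGWINDOW:5:20. It cuts at the first five-base stretch averaging below Q20. I'll carry forward only intact pairs.

Next comes filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. I'll learn error rates on those reads, denoise, merge, and chase up any swab whose merged-to-raw ratio is unusually low.

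I also want a run with the window switched off. For each swab and genus, I'll compute log2(trimmed share / untrimmed share), with a separate list for molds that only appear after trimming. I'll keep counts alongside, because a falling share may just mean that another mold came back.

What could I break? My two reads must add up to the amplicon length plus at least 12 bases. If long amplicons drop out, I'll try a milder threshold, concatenation or forward reads only. Everything downstream must accept uneven lengths too.

I don't know what causes the collapse or how many indoor molds have it, so the plates and mock are my check. I'll confirm that the mock includes the molds I expect. If it was mixed by DNA mass, differing genome sizes and ITS copy numbers mean I should expect only rough agreement.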